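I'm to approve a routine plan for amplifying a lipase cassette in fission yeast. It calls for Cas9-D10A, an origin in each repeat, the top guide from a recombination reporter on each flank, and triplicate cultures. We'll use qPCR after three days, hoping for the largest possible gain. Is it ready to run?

Everything is turned up fully, with no gentler arm. Forcing a process can favour unproductive routes, as when concentrated mineral solutions coat enamel with disordered crystals, probably by outrunning orderly growth. Here, maximal nicking might cost us repeats and make the species look unsuitable.

It isn't quite ready. In budding yeast, two strong nicks can fall short of their sum or fail, while a strong nick benefits from a moderate or even nearly inactive partner. The mechanism is unproven, and I can only suspect the same in fission yeast. I'll add two pairs, keeping one strong guide opposite a moderate or a weak one, plus a no-guide control. Each guide will also run alone to establish its strength at the actual site. Copies gained per generation should show which pair to use.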